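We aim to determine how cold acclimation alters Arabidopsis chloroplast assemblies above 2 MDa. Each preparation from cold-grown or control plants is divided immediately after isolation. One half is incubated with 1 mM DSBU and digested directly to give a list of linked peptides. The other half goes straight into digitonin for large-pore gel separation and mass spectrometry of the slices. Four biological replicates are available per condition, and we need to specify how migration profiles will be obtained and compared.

**Separation.** We will use standard digitonin extraction and blue native electrophoresis. Digitonin recovery becomes a problem when chloroplasts are cross-linked before solubilization, and that situation calls for 1% SDS. In this design, the half destined for the gel never meets DSBU. It should dissolve normally, and SDS would dismantle its complexes because no added covalent links secure them. Cleared extracts will therefore be loaded at equal chlorophyll equivalents, with Coomassie in the sample and cathode buffer.

**Quantification.** We will cut all lanes identically, calculate iBAQ intensities per slice and align the lanes on well-characterized complexes. Native standards will provide approximate masses. After confirming that known subunits cluster, we will compare each complex's abundance and peak position between cold and control plants, treating each biological preparation as one replicate and correcting for multiple testing.

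**Interpretation.** Proteins that consistently migrate together will be listed as candidate partners. Interprotein links from the directly digested half will strengthen a candidate, although they cannot place the contact in a particular band. Candidates lacking links will be retained as unconfirmed.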